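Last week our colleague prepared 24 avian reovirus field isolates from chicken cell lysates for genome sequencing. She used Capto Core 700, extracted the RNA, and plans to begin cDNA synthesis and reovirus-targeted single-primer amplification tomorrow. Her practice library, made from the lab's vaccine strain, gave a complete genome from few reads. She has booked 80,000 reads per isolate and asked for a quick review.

She should deplete chicken rRNA before starting cDNA synthesis. Resin and targeted amplification typically leave field isolates only 1–5% viral, so her allocation would probably give incomplete genomes. A culture-adapted strain can hide this weakness. She should bind DNA probes to the 18S, 28S and mitochondrial RNAs, digest with RNase H, destroy the probes with DNase I, and finish with a bead cleanup. Viral reads then usually exceed 50%. Evidence is limited and isolates vary, so she should measure that share in a few field libraries before fixing the allocation.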